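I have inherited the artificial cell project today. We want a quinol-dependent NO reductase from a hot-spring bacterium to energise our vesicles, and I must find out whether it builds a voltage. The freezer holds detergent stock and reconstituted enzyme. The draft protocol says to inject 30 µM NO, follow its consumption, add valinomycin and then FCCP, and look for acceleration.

Acceleration is a fair test only if the additives leave the protein alone. Valinomycin can slow this type of reductase directly, cancelling the gain from releasing the gradient, and it would still be there when the FCCP arrived. I could end up rejecting a useful enzyme.

Little is known about how widely that happens, so I will start with the detergent stock, where gradients cannot exist. For each ionophore and the mixture, I need the treated rate divided by the solvent rate. If FCCP scores near 1, it goes into fresh vesicles by itself. Otherwise I will screen 10 µM CCCP.

That starting NO level also bothers me. Substrate inhibition may hold back the uncoupled sample most. I will let separate treated and untreated runs finish, then calculate uncoupled rate over coupled rate where both pass, say, 7 µM.

A repeatable doubling would encourage me, provided it survives a change of donor and is absent with an electroneutral reductase. No change would send me to a direct voltage measurement.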